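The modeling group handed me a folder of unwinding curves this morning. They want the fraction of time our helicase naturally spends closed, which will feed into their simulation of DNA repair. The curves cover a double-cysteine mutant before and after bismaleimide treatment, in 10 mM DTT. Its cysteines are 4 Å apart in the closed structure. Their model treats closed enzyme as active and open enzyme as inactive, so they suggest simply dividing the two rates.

That division only works if the untreated molecules can actually open. My working assumption is that many cannot, because such a tight pair can form its own disulfide and keep it despite 10 mM DTT. I would get a ratio near one, and the simulation would mistake oxidation for a natural preference for closure.

So the number has to wait for a reductant series. I need untreated mutant, crosslinked mutant and wild type side by side in fresh DTT at 0, 10, 25, 50, 100 and 150 mM. Since the bismaleimide stays put, that sample tells me how much DTT hurts the assay itself. A drop peculiar to untreated protein would point to unlocking.

The ratio I want lies on the low plateau, measured with the least DTT and incubation that get there, and with DTT still present. It may lie beyond 50 mM, but a threshold borrowed from one helicase is weak guidance. Before sending anything, I will acid-quench an assay sample, alkylate it in denaturant and look for remaining disulfide by mass spectrometry.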